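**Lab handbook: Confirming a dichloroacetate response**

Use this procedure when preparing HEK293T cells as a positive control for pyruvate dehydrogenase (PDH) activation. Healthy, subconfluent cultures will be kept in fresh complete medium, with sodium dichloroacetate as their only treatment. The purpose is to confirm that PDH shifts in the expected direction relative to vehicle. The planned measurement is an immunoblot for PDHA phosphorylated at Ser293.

The standard blot suits this job. It can give the wrong direction under stresses such as peroxide, where oxidation of DLAT cysteines inhibits PDH even as phosphorylation declines. Outcomes under stress are not the same in every lab, so those experiments need their own paired activity check. These cultures are unstressed and receive only a kinase inhibitor, so the usual interpretation holds.

1. **Seed matched dishes from one flask.** Density and nutrient supply affect baseline phosphorylation, so treated and control cells should start alike.

2. **Add dichloroacetate or vehicle for the same length of time.** Dichloroacetate inhibits the PDH kinases, allowing phosphatases to remove the inhibitory phosphate. Record the dose and duration so that batches can be compared.

3. **Lyse promptly on ice with protease and phosphatase inhibitors.** Phosphate lost during handling would weaken the control signal and obscure the drug's effect.

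4. **Load equal amounts of protein on one gel.** Running the samples side by side keeps transfer and detection comparable.

5. **Probe for phospho-Ser293 and total PDHA.** The total signal distinguishes loss of phosphate from loss of protein. Use separate detection channels or duplicate lanes, because the bands run at the same position.

6. **Quantify unsaturated images.** Saturated bands compress real differences. Divide the phosphorylated signal by the total signal, then express that ratio relative to vehicle.

7. **Repeat with independent cultures.** A consistent decrease shows that the change is more than a loading or transfer error. Report its direction without converting it into a fold change in enzyme rate.

If the ratio fails to drop, check the drug stock and antibodies and repeat the treatment. If it drops reproducibly, conclude that PDH has shifted toward activation and use the cells as your positive control.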